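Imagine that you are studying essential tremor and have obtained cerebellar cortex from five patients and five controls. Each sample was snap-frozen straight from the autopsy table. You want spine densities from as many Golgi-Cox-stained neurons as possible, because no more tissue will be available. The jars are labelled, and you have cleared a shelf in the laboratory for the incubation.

Those jars belong in an ice bath. Nothing has fixed this tissue, so its enzymes start dismantling the neurons once it thaws and warms. On the shelf, you could lose most of your countable cells and many spines. Cut 3 mm pieces while they are still partly frozen, drop them into precooled stain, and hold them in darkness near 0 °C for a month, with regular changes of cold stain. Distal dendrites may fill less completely, which is acceptable for your question. Few replicates support this advice, so verify it on paired offcuts.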